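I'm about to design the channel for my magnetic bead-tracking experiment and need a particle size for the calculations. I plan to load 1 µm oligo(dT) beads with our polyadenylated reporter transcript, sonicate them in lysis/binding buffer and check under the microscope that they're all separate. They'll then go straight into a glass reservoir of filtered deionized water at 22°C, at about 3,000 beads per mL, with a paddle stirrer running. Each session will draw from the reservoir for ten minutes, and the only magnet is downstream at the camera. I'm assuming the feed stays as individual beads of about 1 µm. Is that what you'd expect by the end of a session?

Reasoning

The beads start out verified as singles, so making clumps requires them to meet and then stick. At 3,000 per mL they are about 0.7 mm apart. The Brownian collision coefficient in water is around 10⁻¹¹ mL per second, which over 600 seconds gives each bead roughly two chances in 100,000 of meeting another. Stirring at a shear rate of 100 per second raises that to a few in 10,000. Even if every encounter stuck, the feed would barely change.

Could anything concentrate them locally? The magnet is downstream, and these beads are normally superparamagnetic, so I expect negligible attraction in the reservoir. They settle at under a micrometer per second, which the paddle easily overcomes. Sticking to glass would lower the count without changing the size, and both surfaces should be negatively charged anyway.

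The microscope check happens in binding buffer, though, and the experiment happens in deionized water. Low salt destabilizes the pairing between oligo(dT) and the poly(A) tail, so I'd expect some, possibly most, of the transcript to come off even at 22°C. Does that alter the particle being tracked? Released RNA would be far too dilute to form a network, and bridging would still require the encounters I've just found to be rare. The beads keep their negatively charged oligo(dT), and low ionic strength extends the repulsion between them. Losing transcript would matter if a later measurement needed RNA on the beads, but it leaves the diameter and magnetic content essentially as they were.

So yes, I'm confident in expecting individual beads at the end of a ten-minute session, and I'd design the channel around a diameter of 1 µm.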